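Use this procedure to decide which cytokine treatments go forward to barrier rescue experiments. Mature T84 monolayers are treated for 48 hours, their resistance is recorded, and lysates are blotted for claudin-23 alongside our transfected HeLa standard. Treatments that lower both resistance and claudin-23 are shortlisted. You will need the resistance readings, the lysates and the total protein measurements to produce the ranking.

1. Image uncut blots from 15 to 250 kDa. Native claudin-23 can run near 130 kDa, probably as an SDS-stable oligomer, while the HeLa standard runs at 32 kDa.
2. Include two independent knockdowns and a non-silencing control at matched maturity. The high position is only thinly documented, so loss on depletion must identify your band.
3. Measure the bands that both knockdowns reduce, whatever their mass. Measuring level with the standard could rank treatments on background.
4. Normalize to total protein to correct for loading, then rank by the treated-to-untreated ratio and compare with resistance.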